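When you remove elemental sulfur from sediment, soil or sludge extracts before GC-MS, EPA Method 3660B's warning that copper powder may affect certain pesticides can steer you toward tetrabutylammonium (TBA) sulfite. Ruling out copper on that warning alone is a mistake. In clean solvent, coarse, acid-activated, rinsed copper granules cause no major loss of four of the flagged pesticides: heptachlor, malathion, ethion and diazinon. Expect to recover roughly 80–90%, even after overnight contact in the refrigerator.

Across a broad range of semivolatile compounds in solvent, typical recovery is similar with both cleanups, at about 85–90%. Copper's advantage lies among the poorly recovered compounds: expect the worst tenth to fall below about 80% with copper, but below about 50% with TBA sulfite. Neither spares everything, and with either one an occasional compound loses more than half.

Why the four pesticides survive is not established. The coarseness of the copper is one possible explanation. Another is that cold, clean solutions are mild conditions whatever the particle size.

Use the whole procedure, since it isn't known which parts matter.

1. Activate 10–40 mesh copper (at least 99.9% pure) with concentrated hydrochloric acid.
2. Rinse it three times each with ultrapure water, methanol and dichloromethane.
3. Add about half a teaspoon at a time to the sample until fresh copper no longer discolors.
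4. Refrigerate overnight, and add more copper if further discoloration appears.

These recoveries hold for standards at 1 ng/µL in isooctane. Don't count on them for real, sulfur-rich extracts, for trace levels, or for other flagged pesticides. How completely the procedure removes sulfur also needs checking.

So test your own analytes in triplicate, spiked at working levels into a real sulfur-bearing extract before cleanup. Subtract what you find in an unspiked aliquot treated the same way, and compare the remainder with the amount added. Matrix can enhance the GC response and hide a loss, so allow for it in your calibration. Include a treated blank, because some phthalate and adipate plasticizers give high blanks with both cleanups. Confirm that the sulfur peak (m/z 64 and 256) has gone.

Try coarse copper first, and keep it if recovery meets your needs and the sulfur is gone. Otherwise, run TBA sulfite on a fresh aliquot of the same extract and take the better method, judging by the poorly recovered analytes as well as the median.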